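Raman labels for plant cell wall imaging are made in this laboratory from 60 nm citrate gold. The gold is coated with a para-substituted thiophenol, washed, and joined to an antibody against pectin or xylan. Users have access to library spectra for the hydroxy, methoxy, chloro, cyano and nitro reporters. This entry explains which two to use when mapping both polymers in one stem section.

The gold is washed before any protein protects it, so only surface charge keeps it dispersed. Thiols reduce that charge by displacing citrate.

1. Order the reporters by Hammett σp, because electron-withdrawing groups preserve the most charge. Nitro (0.78) and cyano (0.66) lead chloro (0.23).
2. Reject methoxy (−0.27) and hydroxy (−0.37). Although polar, these donors aggregate the gold, making their spectral merits irrelevant.
3. Compare bands among the leaders, since each polymer needs its own signal. Nitro (1336 cm⁻¹) and cyano (2225 cm⁻¹) separate well.
4. Add 2 µL of 2 mM reporter in acetonitrile to 1 mL of colloid (2.6 × 10¹⁰ particles) in 2 mM borate, pH 8.5. Vortex and rotate for five minutes. Keep these conditions, as the ranking is little tested elsewhere.
5. Spin for ten minutes near 5,500 rpm, depending on the rotor, and resuspend in 1 mL of buffer. Weak coatings may fail only here.
6. Require a red suspension whose 539 nm absorbance matches identically washed uncoated gold, because this reveals losses that sizing misses.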